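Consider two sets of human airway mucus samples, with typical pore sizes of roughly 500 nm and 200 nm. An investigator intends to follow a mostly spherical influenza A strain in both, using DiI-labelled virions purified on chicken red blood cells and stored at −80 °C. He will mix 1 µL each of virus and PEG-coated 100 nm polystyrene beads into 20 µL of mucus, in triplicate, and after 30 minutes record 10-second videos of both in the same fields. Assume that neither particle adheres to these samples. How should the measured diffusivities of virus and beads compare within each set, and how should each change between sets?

A particle that does not adhere to mucus moves at a rate set mainly by its size, the viscosity of the pore fluid and the tightness of the mesh. Spherical influenza A virions are roughly 80–120 nm across, close to the size of the beads. Since free diffusivity varies inversely with diameter, that size range gives differences of only about 20%. Imaging both in the same fields means that they share the same local mucus and the same dilution of about 10%.

Could DiI spoil the size match by breaking or clumping virions? It would have to affect a large share of them to shift the typical diffusivity. At ordinary labelling levels, DiI slips between envelope lipids, leaving the virion intact and its diameter essentially unchanged. An occasional aggregate would appear unusually bright and would barely move the median of many tracks, so the size match holds.

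In 500 nm pores, both particles are about a fifth of the opening and move fairly freely. In 200 nm pores, they span about half of it, so they experience more drag and are confined more often. The exact slowdown depends on the spread of pore sizes.

**Virus and beads should therefore have similar diffusivities within each set, and both should be slower, by a similar factor, in the 200 nm mucus than in the 500 nm mucus.**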